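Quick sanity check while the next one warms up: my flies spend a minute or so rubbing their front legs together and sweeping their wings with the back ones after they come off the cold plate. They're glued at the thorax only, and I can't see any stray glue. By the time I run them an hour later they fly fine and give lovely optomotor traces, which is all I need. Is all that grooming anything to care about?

No, that's normal. Flies routinely groom as they recover from chilling and handling, and rubbing the front legs and sweeping the wings with the hind legs are standard parts of the sequence. Stray glue would tend to cause persistent scraping at one spot or a lopsided wingbeat, so a minute of grooming followed by good flight and clean optomotor traces says your tethering is fine. Keep the hour of recovery and run the next one.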